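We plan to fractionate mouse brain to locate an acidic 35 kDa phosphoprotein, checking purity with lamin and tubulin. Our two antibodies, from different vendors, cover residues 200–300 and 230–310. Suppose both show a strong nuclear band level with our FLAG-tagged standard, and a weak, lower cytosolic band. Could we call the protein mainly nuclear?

Carry-over between fractions is the usual worry, but your markers will reveal that. I am more interested in the input your confirmations share, because an error there passes into every result. In bacterial classification, different tree-building methods can agree on the wrong genus when all use one faulty sequence alignment.

Your common input is residues 230–300. Both antibodies could bind the same unrelated nuclear protein, making a cytosolic target look nuclear.

The standard cannot settle it, since FLAG can slow a protein beyond what its mass suggests. The weak, lower band may be yours, though it too needs proof. Add an N-terminal antibody and an untagged reference, then probe equally loaded fractions from normal and verified knockout brain with all three antibodies. Assess each band separately, and assign a location only to one that vanishes in the knockout and matches the untagged protein.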